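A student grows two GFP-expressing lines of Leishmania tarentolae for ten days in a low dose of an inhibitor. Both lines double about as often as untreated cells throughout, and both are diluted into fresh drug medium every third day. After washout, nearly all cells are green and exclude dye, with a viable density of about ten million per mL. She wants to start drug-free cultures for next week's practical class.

**When can staining overpredict recovery?**

It can do so when a drug leaves cells arrested, because they may keep their membranes and GFP yet never divide again. Recovery must then be estimated from the fraction of cultures that regrow.

**Does that apply here?**

It does not. Both lines kept doubling through repeated dilutions in the drug, so their ability to divide is already demonstrated.

**How should she proceed?**

She should seed from the viable count as usual. For 10 mL at 500,000 cells per mL, she adds 0.5 mL of suspension to 9.5 mL of medium.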